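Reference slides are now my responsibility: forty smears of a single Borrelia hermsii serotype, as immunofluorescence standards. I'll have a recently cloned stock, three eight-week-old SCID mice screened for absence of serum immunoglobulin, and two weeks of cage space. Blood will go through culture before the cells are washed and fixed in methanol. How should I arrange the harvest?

Anyone would ask whether the mice are leaky and make some antibody, but the screening answers that. What bothers me is my temptation to wait as long as I like, as though a type that is safe from attack were also fixed. A spontaneous change needs no enemy to provoke it. Each round of division offers another chance, and the products stay on among the unchanged cells.

On my slides, cells that had swapped their surface protein would be dark under the typing antibody. Users would blame their staining, or reject an antibody to another serotype for lighting up my supposedly pure standard.

Lack of antibody won't hold B. hermsii to one serotype. By day 10 I should count on detectable mixtures in most cultures. The support is narrow, and why they exceed the calculated level is unresolved, but I can't plan around the calculation.

First I'll type the stock and freeze its DNA. Then I'll type serial bleeds from one pilot mouse, beginning on day 3. Switching is undetectable then in immunocompetent mice, but that's untested in mine. I'll harvest the other two as soon as there are cells enough for forty smears, and culture them briefly and separately. Before fixing anything, I want an expression-locus digest matching the stock's, a trace without double peaks, and the right protein on an immunoblot.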